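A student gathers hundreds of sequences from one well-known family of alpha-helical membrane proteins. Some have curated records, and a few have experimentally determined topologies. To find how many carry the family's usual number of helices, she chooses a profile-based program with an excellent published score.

1. Does that score predict her accuracy?

It says little. Benchmarks exclude near duplicates, while families repeat them, so one weakness could spoil half her counts despite profiles and a familiar fold.

2. Can she adopt another lab's favorite program?

She must check it first. Results are mixed and rankings can flip, so she should score several predictors on known members using her own pipeline.

3. Which counts should she report?

She should prefer curated annotations or a consensus that weights predictors by accuracy (0 to 1) and experimental evidence by about 20.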